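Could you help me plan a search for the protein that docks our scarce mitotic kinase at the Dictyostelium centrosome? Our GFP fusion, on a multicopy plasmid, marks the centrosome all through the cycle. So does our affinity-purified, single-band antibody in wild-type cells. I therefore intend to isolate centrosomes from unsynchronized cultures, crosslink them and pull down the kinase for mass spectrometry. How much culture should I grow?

The usual first move is to scale up the culture, but nearly all those centrosomes will come from interphase cells, and you have not established that native kinase is there. Surplus fusion can linger abnormally. The antibody might also bind a permanent protein of similar size, whose neighbors you would then identify. Each could mislead separately, so their agreement settles nothing.

1. Knock mNeonGreen into the kinase gene. Flank the tag and resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Give the fusion no extra promoter.
2. Verify replacement by PCR, and check growth, development and mitotic duration against the parent.
3. Film random fields with red tubulin every 15 seconds, noting when the kinase comes and goes. If it is faint, double the tag while keeping native expression.
4. Choose your material from those movies. If signal persists, unsynchronized cultures are suitable. If it lasts about five minutes of an eight-hour cycle, only around one centrosome in a hundred will be occupied, so enrich for that stage before estimating volumes.

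Pull down through the tag, unless staining of null or depleted cells validates your antibody.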